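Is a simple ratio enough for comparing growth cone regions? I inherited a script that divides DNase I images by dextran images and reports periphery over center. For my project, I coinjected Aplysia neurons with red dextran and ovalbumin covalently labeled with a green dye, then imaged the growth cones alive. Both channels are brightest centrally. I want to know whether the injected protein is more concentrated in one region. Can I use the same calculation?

Yes, the ordinary ratio answers your question.

That calculation needs an extra control when the numerator is DNase I staining read as G-actin. The probe also attaches to filament pointed ends and mitochondria, so people measure the leftover staining in sister cells extracted before fixation. Your dye is covalently attached to the very protein you want to locate. With no staining step, there is no probe to pick up other targets. Live extraction would just wash away the material you are measuring, and you have nothing of that kind to subtract.

Go ahead as follows.

1. Acquire the two channels simultaneously or in quick succession, so that the cone does not move between them. Keep the bright center below saturation.
2. Check for bleed-through using cells injected with each label alone, and confirm that the channels are aligned.
3. Subtract background from each channel using a nearby cell-free area, and correct any uneven illumination.
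4. Mask pixels with negligible dextran, because dividing by values near zero produces spurious bright edges.
5. Outline the periphery and center on a transmitted-light image, so that the ratio does not influence your boundaries.
6. Calculate R = ovalbumin/dextran in each region. This removes the thickness effect that makes both raw images bright in the middle.
7. Calculate E = R(periphery)/R(center) for every cone. The amount of each label injected cancels in this comparison.
8. Repeat across cultures, and report E with a confidence interval that accounts for cones sharing a culture.

An E near 1 means that the protein follows the volume marker. A value above 1 means more protein per unit of dextran-accessible volume in the periphery, and a value below 1 means more in the center. These are relative concentrations, and you can report them as they stand.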